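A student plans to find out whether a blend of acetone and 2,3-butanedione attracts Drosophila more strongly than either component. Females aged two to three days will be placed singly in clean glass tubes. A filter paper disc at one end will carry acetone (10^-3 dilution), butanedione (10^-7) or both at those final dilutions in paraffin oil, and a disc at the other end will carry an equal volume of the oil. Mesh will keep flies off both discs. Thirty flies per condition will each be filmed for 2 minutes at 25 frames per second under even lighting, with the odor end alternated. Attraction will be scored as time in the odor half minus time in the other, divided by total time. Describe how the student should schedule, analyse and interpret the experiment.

The first thing I'd check is whether the two ends differ in anything besides odor. Paraffin oil might be slightly attractive or repellent, but both discs carry the same volume and mesh prevents contact, so its effect cancels. Alternating the odor end handles room bias. The blend also contains each component at its single-odor dilution, and at such low concentrations neither should appreciably alter the other's evaporation.

What would not automatically cancel is time since loading. Acetone leaves oil quickly, and vapor spreads along a tube of roughly 10 cm within a few minutes. A disc reused across flies would therefore give a fading stimulus and a changing blend. Fresh discs and a fixed, short delay deal with this, and a two-minute trial suits that timescale.

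I'd have the student interleave the three conditions in randomized blocks across several days, at the same time of day and with identical feeding or starvation history. Each fly should be tested once in a clean tube, with discs freshly loaded from capped solutions. Introduce flies the same way, ideally centrally, and put the odor at each end for fifteen flies per condition.

Calculate one index per fly, from −1 to +1, so the sample size is thirty per condition regardless of frame count. Set any immobility exclusion beforehand. Compare each condition with zero, then estimate blend minus acetone and blend minus butanedione with confidence intervals, including day as a block.

The design answers the question as it stands. If the blend is above zero and exceeds both components, it is more attractive than either at these dilutions. Beating only one does not establish that, and wide intervals spanning zero are inconclusive. Beating both would not by itself demonstrate synergy, since two independent attractions could simply add.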